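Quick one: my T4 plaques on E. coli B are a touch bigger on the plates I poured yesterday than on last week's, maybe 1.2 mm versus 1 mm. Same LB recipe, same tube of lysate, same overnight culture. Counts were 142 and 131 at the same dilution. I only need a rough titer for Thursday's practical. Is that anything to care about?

No, that's nothing to worry about. Fresher plates are wetter, so the phage diffuses a little further and makes slightly bigger plaques. Your counts agree too, since random counting error at that level is about 12 plaques either way.

Average them to about 137, then divide by the volume plated in mL and by the dilution. For example, 0.1 mL of a millionfold dilution would give about 1.4 × 10^9 PFU/mL.

Either batch will do for Thursday. Keep the lysate in the fridge, and if the fresh plates have surface moisture, dry them with the lids ajar for 15 to 20 minutes so the plaques don't smear.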